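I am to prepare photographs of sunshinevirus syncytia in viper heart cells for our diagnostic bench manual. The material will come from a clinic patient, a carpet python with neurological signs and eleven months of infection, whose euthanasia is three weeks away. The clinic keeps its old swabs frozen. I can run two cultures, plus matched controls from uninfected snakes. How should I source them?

Mistaking ageing cells for viral change is the obvious concern, but the matched controls cover that. The harder matter is that I need a living agent from an old infection, with only illness to point the way. A site can be badly hurt and have nothing left that will grow.

Following the signs would lead me to brain, and probably to pictures of healthy monolayers. Its injury may be partly the immune system's work, though that is unproven. What is observed in these long-term cases is that brain, for all its lesions, gives no isolate, and that oral-cloacal swabs and liver or kidney are productive.

So I'll request the frozen swabs, particularly those from the first seven months, add weekly ones, and let qPCR identify the highest load. That fluid will be clarified, put through a 0.45 µm filter and cultured with antibacterials and antifungals. Pooled liver and kidney from the necropsy will be my second source.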